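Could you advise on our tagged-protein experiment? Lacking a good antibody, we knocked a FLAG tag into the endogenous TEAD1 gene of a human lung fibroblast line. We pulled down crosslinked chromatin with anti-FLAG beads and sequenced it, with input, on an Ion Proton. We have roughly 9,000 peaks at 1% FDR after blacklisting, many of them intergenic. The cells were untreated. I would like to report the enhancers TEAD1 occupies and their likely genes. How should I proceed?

Any chromatin pull-down yields a mixture of bound fragments and background, and some background piles up enough to beat input. Neither a tag nor a different sequencer changes that. TEAD1 favors open DNA, so calls in closed regions are the doubtful ones. Be prepared for them to be a quarter of your peaks or more, mostly far from promoters and mostly unconfirmable. Reporting all 9,000 would pad both your enhancer and gene lists.

Start by downloading DNase-sensitive regions for primary human lung fibroblasts, as you don't need your exact line. Find the 250 bp of greatest enrichment in each peak, and carry it forward only if it directly overlaps one of those regions. This is the step that matters most. Assign genes from that set, treating sites centered over 500 bp from a transcription start as candidate enhancers.

Hold on to the remainder, because some will be real. The approach has had limited direct testing, so check about ten random kept, discarded, and open but peakless regions apiece by qPCR in two fresh pull-downs. Only the kept group should routinely show at least twofold enrichment over negative regions.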